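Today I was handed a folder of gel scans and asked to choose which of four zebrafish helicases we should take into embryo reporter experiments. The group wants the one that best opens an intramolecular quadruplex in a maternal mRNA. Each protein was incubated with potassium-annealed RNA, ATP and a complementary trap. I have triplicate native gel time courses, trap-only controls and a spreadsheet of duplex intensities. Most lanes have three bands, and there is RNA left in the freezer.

My choice depends on which RNA each enzyme consumes, and the spreadsheet cannot tell me that. The third band could be an intermolecular quadruplex, which yields the same duplex as the monomer. Ranking by product could select a helicase that never opens our target, so I need to go back to the scans.

First I will assign the bands. I expect monomer (M) at the bottom, duplex (D) in the middle and intermolecular quadruplex (H) on top. I will verify this with folded RNA alone, a duplex marker and a lithium anneal, which should reduce H. If the top band appears without protein, it cannot be an enzyme complex.

Then I will requantify every lane, including time zero and controls. The total is T = M + D + H, plus any other RNA, giving m = M/T, d = D/T and h = H/T. Dropping H would inflate apparent unfolding, and subtracting the control would still leave product credited to the wrong source.

I will plot all three fractions over time, with and without each helicase. The deciding quantity is U(t) = 1 − m(t)/m(0), and I will calculate the equivalent for h. A candidate qualifies only if m falls across replicates by more than with trap alone. A flat m means no detectable intramolecular unfolding, even for the best duplex producer.

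Each declining fraction gets a fit to c + A·exp(−kt), and I will list its apparent rate beside its starting abundance. To trace the product, I will compare the size and rate of the duplex gain with each loss. Any enzyme that leaves m unchanged needs an activity check on a less stable, two-tetrad substrate.

Finally, I will rank the qualifiers by monomer loss. Evidence that helicases spare the monomer is thin, so I will not presume that ours do. These gels also miss openings that reverse before capture, and show only net change if the folds interconvert.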